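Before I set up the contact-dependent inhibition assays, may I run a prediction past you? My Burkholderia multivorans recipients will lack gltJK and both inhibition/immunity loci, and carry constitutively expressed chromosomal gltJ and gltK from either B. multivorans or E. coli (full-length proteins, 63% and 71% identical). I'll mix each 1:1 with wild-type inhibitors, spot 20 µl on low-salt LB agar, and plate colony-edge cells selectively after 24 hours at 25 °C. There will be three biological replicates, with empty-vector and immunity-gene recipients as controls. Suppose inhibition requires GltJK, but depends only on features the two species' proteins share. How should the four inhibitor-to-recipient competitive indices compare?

Your prediction turns on whether each recipient assembles a GltJK complex in its inner membrane. If inhibition uses only shared features, either species' complex should restore susceptibility, while cells without one should escape despite lacking immunity.

The main thing I considered is whether the E. coli proteins might be degraded or poorly inserted in Burkholderia, which would look like species specificity. To erase inhibition, their abundance would have to fall below what entry requires. That seems unlikely here. They are full-length, well-conserved proteins, both organisms use conserved membrane insertion machinery, and you are expressing the two partners together constitutively, so neither has to pair with a foreign membrane subunit. A modest difference in abundance could change the strength of inhibition, but probably would not abolish it. Checking membrane levels would become worthwhile if that recipient proved unexpectedly resistant.

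I also considered that deleting both loci leaves recipients without immunity to the inhibitor's second system. If that system were active under these conditions and entered independently of GltJK, it would raise the index even in the controls. Your supposition that inhibition requires GltJK excludes a substantial contribution of that kind, and the empty-vector recipient would reveal one.

You should therefore expect two high indices and two near baseline. Recipients with B. multivorans gltJK and those with E. coli gltJK should both be outcompeted, giving inhibitor-to-recipient indices well above 1 and of broadly similar size. The empty-vector recipient should be near 1, or zero on a log scale, because it lacks the entry route, and the recipient with the cognate immunity gene should also be near 1 because it is protected. Small growth differences and sectoring at the colony edge may shift the individual values, but should leave that grouping intact.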